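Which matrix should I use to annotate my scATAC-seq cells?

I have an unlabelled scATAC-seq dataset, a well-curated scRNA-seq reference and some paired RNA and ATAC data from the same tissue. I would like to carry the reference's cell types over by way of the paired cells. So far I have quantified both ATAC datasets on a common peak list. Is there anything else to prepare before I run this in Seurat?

In any single cell, most peaks have no reads, including many that are really open. Summing fragments by gene gives a steadier measurement, which is the likely reason gene activity scores can transfer labels more accurately. Your paired cells make shared features unnecessary, but they leave the peak matrix just as sparse, so giving up distal enhancers can be a good trade.

Prepare a gene activity matrix for each ATAC dataset by counting fragments across the gene body and 2 kb upstream, with the same annotation and normalization. Then run Seurat bridge integration, still using the paired cells as the bridge. Compute their ATAC reduction from gene activity and project your query into it.

This advantage has not been established across tissues, and peaks could win with deep coverage or enhancer-defined states. To check, take each labelled multiome batch as the bridge, predict the rest from ATAC alone, and average the per-type misclassification rates for each input. Save your peaks for questions about individual regulatory elements.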